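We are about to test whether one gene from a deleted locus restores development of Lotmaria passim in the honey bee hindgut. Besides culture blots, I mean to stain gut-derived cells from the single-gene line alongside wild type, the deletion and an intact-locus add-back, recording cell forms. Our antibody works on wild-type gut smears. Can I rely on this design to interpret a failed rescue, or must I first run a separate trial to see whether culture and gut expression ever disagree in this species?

Yes, you can use the design without a separate trial, because it measures protein where you score development and carries its own controls. The mismatch, in which an add-back has normal culture protein and insect-stage RNA but no detectable protein in the insect, is known from Leishmania major. Your reasoning holds whether or not Lotmaria shares it.

Dissect all four groups at the same time after infection and stain them in one batch. Look first for signal and normal development in wild type and the intact-locus line, and for no signal in the deletion. Repair the assay if that pattern is absent.

Then examine the single-gene line. If the form that usually expresses the protein is frequent but unstained, start by trying another construct. If that form is rare and you see no protein, leave sufficiency unresolved, as you cannot tell which absence led to the other. If staining is normal and development still fails while the intact locus rescues, report that the gene is not sufficient by itself.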